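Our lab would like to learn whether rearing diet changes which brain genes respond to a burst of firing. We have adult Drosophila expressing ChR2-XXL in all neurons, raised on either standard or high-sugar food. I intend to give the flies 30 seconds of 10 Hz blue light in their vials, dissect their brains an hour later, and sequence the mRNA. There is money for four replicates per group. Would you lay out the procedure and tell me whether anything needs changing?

Harvest 60 minutes after the light, just as you intend. The hour becomes a problem when dissected brains are stimulated with high KCl. There, induction is slow, an early list consists largely of stress genes, and collection should move to about 90 minutes. You are driving neurons with light in living flies, which gives a large response within the hour, so that adjustment does not apply.

1. Divide the flies from each diet into illuminated and unilluminated groups, matched for age and sex. Shield all of them from stray light, because ChR2-XXL is very sensitive.

2. Deliver the 30 seconds of 10 Hz light and return the vials to darkness. Handle the unilluminated vials in the same way. Stagger the starts so that dissection does not push some samples late, and alternate diets through the session.

3. At 60 minutes, dissect quickly in cold saline and lyse the brains at once. Collect the matching controls alongside them.

4. Before making libraries, test a little of each RNA by qPCR, with hr38 as the main marker and sr as support. The expected cycle shift is log2(fold change). On standard food, hr38 should rise many tens of times, or around six cycles, and sr roughly tenfold, or around three. Treat these as rough guides and compare them with your own replicate scatter. If both are flat, check the lamp and the genotype.

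5. Sequence the four replicates of each group. Estimate induction against the unilluminated flies on the same diet, then test whether that induction differs between diets.

6. Confirm the candidates you care about with a second stimulus, such as thermogenetic firing, because gene lists depend heavily on how neurons are activated.

The results will describe mRNA across the whole brain, and individual cell types may behave differently. For the question you are asking, your schedule can stand.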